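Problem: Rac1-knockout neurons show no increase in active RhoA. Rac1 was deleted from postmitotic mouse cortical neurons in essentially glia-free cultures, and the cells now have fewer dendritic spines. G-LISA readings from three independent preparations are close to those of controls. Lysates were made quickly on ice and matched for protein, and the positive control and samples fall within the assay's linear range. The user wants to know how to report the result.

Compare the blank-subtracted readings between genotypes as usual, and report the ratio with its confidence interval, treating each preparation as one replicate. Bulk lysates can conceal a RhoA increase when cells are cycling and the change is confined to a phase such as G2. That is why mutants with division defects call for synchronized fractions. These neurons are postmitotic, so there is no mixture of phases to dilute the signal, and synchronization is unnecessary. State that you detected no change in overall RhoA activity under these culture conditions.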